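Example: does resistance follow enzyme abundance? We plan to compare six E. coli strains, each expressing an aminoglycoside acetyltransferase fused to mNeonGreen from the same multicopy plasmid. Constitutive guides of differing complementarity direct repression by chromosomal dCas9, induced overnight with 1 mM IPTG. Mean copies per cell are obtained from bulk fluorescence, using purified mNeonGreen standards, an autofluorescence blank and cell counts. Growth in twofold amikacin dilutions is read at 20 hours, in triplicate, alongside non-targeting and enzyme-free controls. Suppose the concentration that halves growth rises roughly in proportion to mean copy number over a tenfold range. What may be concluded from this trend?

A guide with weaker complementarity holds dCas9 on its target less effectively and allows more transcription. The six strains therefore make different amounts of the same enzyme from the same plasmid in the same background. Each enzyme carries one fluorophore, so calibrated fluorescence divided by cell number estimates mean copies per cell. The enzyme acetylates incoming amikacin, weakening its binding to ribosomes, and more enzyme should let a cell withstand a greater influx.

A bulk mean could conceal cells with very different enzyme levels if dCas9 varied widely among them. For that to mislead us, the strains would have to differ mainly in their proportion of unrepressed cells. Those cells would survive amikacin and take over the culture within 20 hours, so all the strains would tend towards the resistance of the non-targeting control. That would flatten the relationship, whereas we see a proportional rise over a tenfold range. The strains also share one chromosomal dCas9 gene and the same strong overnight induction, making ordinary variation around six different means much more plausible. Such variation can soften each inhibition curve without reversing the trend.

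We may conclude that enzyme abundance sets the level of amikacin resistance over the range tested, with a doubling of mean copy number roughly doubling the half-inhibitory concentration. Because we manipulated abundance in otherwise matched strains, the evidence supports a causal relationship. The enzyme-free control gives the baseline susceptibility, and the non-targeting control gives the resistance at full expression.

Twofold dilutions limit the precision of each estimate, but a tenfold change spans more than three steps and is readily resolved in triplicate. The result is what we would expect if acetylation capacity limits resistance and each additional enzyme molecule contributes about equally, with no sign of saturation within this range.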